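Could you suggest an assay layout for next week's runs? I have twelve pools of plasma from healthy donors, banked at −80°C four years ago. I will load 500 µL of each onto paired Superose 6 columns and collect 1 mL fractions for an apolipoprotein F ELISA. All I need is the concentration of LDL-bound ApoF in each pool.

Most people would start by assaying just the LDL cholesterol peak, and here they would find almost nothing. Years of freezing shift LDL's ApoF into a new peak around 96 kDa. Lay out your plates to cover every fraction from before LDL until after albumin. Combine the ApoF amounts in the LDL and 96 kDa peaks, then divide by 0.5 mL. Do not include the apparently stable 470 kDa HDL complex. Call the result an estimate, since validation is sparse, and verify that a fresh draw shows only the two earlier peaks.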